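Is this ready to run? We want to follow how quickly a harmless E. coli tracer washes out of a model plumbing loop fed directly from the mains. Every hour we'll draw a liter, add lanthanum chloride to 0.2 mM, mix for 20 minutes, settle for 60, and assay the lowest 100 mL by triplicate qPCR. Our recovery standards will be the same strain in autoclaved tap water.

Not quite, because the standards will undergo a treatment that the samples won't. A control reports on a sample only if the two behave alike during processing. When pretreatment changes the liquid, the control can perform beautifully while the real material is being lost.

In your design, the autoclaved standards could show good recovery while most tracer from the loop goes out with the supernatant. Corrected counts would be too low, the signal would reach the detection limit early, and you would declare the loop flushed while it still held cells.

Lanthanum alone can concentrate bacteria from autoclaved tap water yet fail entirely to enrich them from the unheated supply. Too little alkalinity is the likely reason, though that is unproven. What helps is bicarbonate, and moving the pH around between 7 and 9 is no substitute.

Dissolve 1.68 g of sodium bicarbonate in each liter, giving 20 mM, and only then add 2 mL of 100 mM lanthanum chloride. Keep your mixing and settling times. Make the standards in fresh loop water collected before dosing, and treat them identically. Capture depends on species, so pilot your own tracer, assaying both floc and supernatant and looking for more than 60% in the floc.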